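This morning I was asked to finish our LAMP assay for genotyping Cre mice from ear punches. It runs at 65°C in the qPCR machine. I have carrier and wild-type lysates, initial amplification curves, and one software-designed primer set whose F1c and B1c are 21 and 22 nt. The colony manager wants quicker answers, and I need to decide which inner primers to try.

My instinct is to keep both stems near Tm 65°C, but they fold back within one molecule and probably need less length than that implies. Shorter ones often improve speed or blanks. I'll trim F1c and B1c together at the 5′ end to approximately 17, 15-16, 14 and 12 nt, aiming for 57, 52, 47 and 40°C, and preserve everything else. These are lightly tested starting points and each set has its own optimum, so I'll run all four for 90 minutes with replicated carrier and no-template wells. Among those with the quietest controls, the fastest wins.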